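A boundary drawn around familiar examples loses the real cases just beyond it. Geneticists meet this when measuring the loss of chemical marks that distinguish maternal from paternal DNA. They often count only sites inside catalogued regions. But the catalogue's edges are approximate, so most informative sites at a locus can fall outside, and the loss is understated. The cure begins with looking past the edge.

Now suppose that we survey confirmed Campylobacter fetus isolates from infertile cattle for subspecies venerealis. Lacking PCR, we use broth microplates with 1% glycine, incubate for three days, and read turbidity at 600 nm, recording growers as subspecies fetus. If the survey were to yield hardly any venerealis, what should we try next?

Here, too, one line decides who gets counted, and unusual members may lie across it. The glycine concentration is our catalogue edge, and slightly tolerant venerealis strains are the sites outside. Sampling more cattle would only repeat any undercount.

On plates, venerealis can tolerate up to 1.1% glycine, so growth at 1% doesn't establish subspecies fetus. In broth, that is a suspicion to check. Run genetically typed fetus, classical venerealis and its biovar intermedius in both formats, trying 0, 1.0, 1.1, 1.2, 1.3 and 1.5%. All should grow without glycine, and only fetus above 1.1%. Then retest your growers in a format that passes, and require growth above 1.1% before calling any of them presumptive fetus.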